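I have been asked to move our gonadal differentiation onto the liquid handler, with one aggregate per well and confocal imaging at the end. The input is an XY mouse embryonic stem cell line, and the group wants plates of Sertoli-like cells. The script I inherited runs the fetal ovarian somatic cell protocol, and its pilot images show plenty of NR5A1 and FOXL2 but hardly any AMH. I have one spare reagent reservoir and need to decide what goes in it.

A Y chromosome evidently isn't enough in these media, so the reservoir should hold the WNT inhibitor IWR1. I will program the day 4 exchange to give 20 μM IWR1, 20 ng/mL BMP4 and 2 ng/mL FGF9, preferably in 10% KnockOut Serum Replacement. Since the robot leaves some medium behind, I must calculate these as final well concentrations.

My first instinct was a BMP blocker, because BMP favors the ovary in embryos. But functional Sertoli-like cells form with BMP4 present, and blocking it is untested. Extra FGF9 would not replace WNT inhibition either. The early CHIR99021 stays, as I need it to induce Nr5a1.

Should I economize with the customary 2 μM IWR1? That is a tenth of the dose known to work, and the minimum is unknown. Any dilution series of mine will include 20 μM.

I will image around day 8, since day 6 is too early, and keep inhibitor-free wells on every plate. SOX9 also marks PAX8-positive supporting-like cells, so my classifier needs AMH and PAX8 stains too.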